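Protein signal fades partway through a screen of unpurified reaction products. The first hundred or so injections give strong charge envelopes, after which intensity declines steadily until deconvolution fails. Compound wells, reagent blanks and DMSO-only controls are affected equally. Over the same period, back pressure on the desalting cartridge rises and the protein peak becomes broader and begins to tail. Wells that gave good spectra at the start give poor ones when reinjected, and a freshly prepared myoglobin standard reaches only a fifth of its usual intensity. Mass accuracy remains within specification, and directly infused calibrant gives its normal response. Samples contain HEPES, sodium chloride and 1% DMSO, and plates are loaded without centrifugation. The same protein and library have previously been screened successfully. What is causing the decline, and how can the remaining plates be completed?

The desalting cartridge is almost certainly fouling with precipitate and reaction residues from the unspun samples. Rising pressure, tailing and poor myoglobin response all point there, while the normal infused calibrant argues against a mass spectrometer fault.

Replace the cartridge and any inline filter, flushing the needle, valve and lines first. Condition with a few protein injections, then run myoglobin. Recovery of pressure and signal confirms the diagnosis. If pressure stays high, check the tubing and needle seat; if only the signal stays low, clean the sample sprayer. Without a spare, try washing to waste with water and then 80% isopropanol containing 0.1% formic acid, backflushing if permitted.

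Centrifuge the remaining plates at 3,000 to 4,000 g for ten minutes and transfer the supernatant, or sample well above the pellet. Inject the smallest workable volume, divert salts to waste, and add a strong organic wash every 10 to 20 samples. Run a standard every 24 wells, changing the cartridge if response falls below about 70% or pressure keeps climbing.

Repeat everything after the last good control, using fresh incubations where timing matters, because labelling continues in unquenched wells. Since this library ran successfully before, rapid refouling would suggest that the stocks have precipitated in storage. In that case, filter them or clean them by solid-phase extraction.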